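When you screen overexpression lysates for (p)ppGpp-binding proteins by DRaCALA, a nitrocellulose spot assay, a real target can fall just below the hit cutoff without competitor yet rank among the strongest hits with unlabeled GTP present. The usual approach of screening without competitor and testing specificity only on hits would miss that protein. Many other hits drop out with GTP, so screen the whole library both ways.

The likely explanation, which isn't established, is that GTP displaces the probe from host and overexpressed proteins that bind both nucleotides, lowering the background and spread against which selective binders are scored. Run-to-run variation could also lift a borderline protein, in which case repeating the plain screen might find it too.

Set aside enough lysate for two complete passes. Use about 0.2 nM ³²P-pppGpp in both, with no competitor in one and 100 µM unlabeled GTP in the other. This GTP concentration works but is not an established optimum. For each plate and condition, calculate each well's Z-score by subtracting the plate mean from its fraction bound, then dividing by the plate standard deviation. A cutoff of 2.5 is workable. Advance wells that exceed it in either pass, because requiring both would discard what each uniquely finds.

Treat hits that persist or appear with GTP as candidate selective binders. Those that vanish may bind GTP too. Confirm candidates with binding curves on purified protein. Resistance to 100 µM GTP does not establish selectivity at the millimolar levels in cells.

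The gain is known for one target, the transcription regulator PurR, in E. coli lysates expressing Bacillus anthracis proteins with either His or HisMBP tags. How many extra targets to expect, and whether the benefit extends to other libraries, hosts or probes, is not established.

Before skipping the GTP pass or changing systems, check whether GTP helps. Dilute a known selective binder in empty-vector lysate so that its signals span the cutoff. Assay these dilutions beside a typical library plate, with and without GTP, in three paired runs, scoring against the library wells only. Include a GTPase to confirm competition. If GTP lifts borderline dilutions beyond the scatter between runs, run both passes. Otherwise, you can screen without competitor, but retest near-cutoff wells both ways, because other plates may differ.

The usual approach is right when you want only targets that also bind GTP, such as GTPases, which the competitor can hide. To classify known hits or a few purified candidates, run competition on those alone. If you want to discover selective binders across a lysate library, run both passes and follow up hits from either.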